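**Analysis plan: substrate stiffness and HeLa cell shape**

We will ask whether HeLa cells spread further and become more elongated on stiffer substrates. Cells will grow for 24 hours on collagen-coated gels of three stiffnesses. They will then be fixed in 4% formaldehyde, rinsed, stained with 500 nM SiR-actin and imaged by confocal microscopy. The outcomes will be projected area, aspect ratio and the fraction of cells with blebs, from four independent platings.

SiR-actin distorts shape measurements when living HeLa cells are exposed to it. It causes blebbing and actin aggregates within hours, and sooner with verapamil, which is why SiR-XActin is the default for live work. In this design, fixation comes before staining. Each outline is set before the dye arrives, and a fixed cell cannot respond by blebbing or retracting. SiR-actin also stains fixed cells without accumulations, whereas SiR-XActin is dimmer at 500 nM and washes out quickly.

We will therefore stain with SiR-actin as planned and acquire all images with the same settings. Isolated cells lying wholly within the field will be segmented from the actin channel. Area will be taken from each mask, and aspect ratio will be the major axis of the fitted ellipse divided by its minor axis. Blebs will be scored blind to substrate.

Each outcome will be summarised per gel and compared across stiffnesses, with plating as a blocking factor. We will report differences with 95% confidence intervals and interpret them as effects of the substrate on cell shape.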